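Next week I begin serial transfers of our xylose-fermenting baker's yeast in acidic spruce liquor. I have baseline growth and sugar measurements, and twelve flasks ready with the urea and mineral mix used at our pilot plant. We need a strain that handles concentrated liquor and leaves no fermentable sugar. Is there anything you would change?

Yes, switch most flasks, perhaps eight, to 10 g/L yeast extract. Xylose is used last, so lean cultures can stall beforehand and evolve tolerance while leaving it untouched. Some lines grown dense with extract later consume it even on urea and minerals. Restart at OD600 0.1 or less, since heavy inocula survive without adapting. Afterwards, screen isolates from every flask in concentrated pilot medium, putting residual xylose and biomass ahead of lag. The evidence is slim, so assay your mineral flasks too. If they finish the xylose, extract may be unnecessary.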